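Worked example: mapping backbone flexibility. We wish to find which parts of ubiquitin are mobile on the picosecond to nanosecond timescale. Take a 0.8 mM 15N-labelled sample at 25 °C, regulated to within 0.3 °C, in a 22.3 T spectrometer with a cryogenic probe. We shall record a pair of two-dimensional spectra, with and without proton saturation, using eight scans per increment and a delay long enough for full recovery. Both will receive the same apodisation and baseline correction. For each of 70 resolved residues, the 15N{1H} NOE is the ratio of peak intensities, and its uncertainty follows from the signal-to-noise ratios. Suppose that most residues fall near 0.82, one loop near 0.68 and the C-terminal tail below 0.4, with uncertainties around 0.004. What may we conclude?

The heteronuclear NOE falls when an N–H bond reorients faster than the protein tumbles, so lower ratios mark greater picosecond to nanosecond mobility. Uncertainties derived from signal-to-noise count only thermal noise, and repeat measurements may scatter more. Here, however, the loop lies 0.14 below the majority and the tail more than 0.4 below. Even if the true uncertainty were five times larger, at 0.02, the loop would stand about seven such errors away, and stable temperature, full recovery and identical processing leave no likely source of so large a shift. We conclude that most of the backbone is well ordered, the loop is moderately mobile, and the C-terminal tail is highly flexible.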